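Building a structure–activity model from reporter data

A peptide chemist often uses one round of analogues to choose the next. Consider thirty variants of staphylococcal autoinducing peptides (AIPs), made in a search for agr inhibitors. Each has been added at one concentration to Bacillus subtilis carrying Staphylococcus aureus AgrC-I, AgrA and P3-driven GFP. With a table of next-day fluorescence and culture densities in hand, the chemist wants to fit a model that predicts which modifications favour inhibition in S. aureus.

The model will be only as sound as its activity labels, and this table cannot supply them. It is tempting to label everything above vehicle an activator. Yet AIP-III, an established inhibitor of group-I S. aureus, elicits roughly 70% of the cognate response in B. subtilis, and close analogues can behave similarly. A model trained on such labels could steer synthesis away from a whole family of useful inhibitors. Membrane composition may explain the reversal, but this is unproven.

Reliable labels take six steps. First, determine F, the blank-corrected fluorescence per OD600, in uninduced cultures and in induced cultures receiving vehicle or saturating AIP-I. Basal AgrA activity may compress the window to about twofold, so fold changes cannot be read as native effect sizes. High background calls for an AgrA-only control and an inducer titration, with growth and inhibitor responses checked again.

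Second, assay known inhibitors by themselves. AIP-II should contrast clearly with AIP-I, whereas AIP-III will probably lie closer to AIP-I than to vehicle.

Third, compute each variant's activation as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), without clipping negative values. A score near one half is entirely compatible with native inhibition.

Fourth, and most important for the labels, assay every variant together with AIP-I. Those that increase signal alone and decrease it in the mixture are partial agonists in this host. Give them their own class as possible native inhibitors.

Fifth, derive rankings from dose–response curves, since one concentration can make unequal compounds appear equivalent.

Sixth, test the partial agonists and the other compounds that drive the model in an S. aureus reporter. B. subtilis carrying the complete operon will not serve, because AIP-III fails to inhibit there too.

Most labels will probably survive, although the evidence comes from few peptides and constructs. Check representatives of each chemical family natively, record the host beside every value, and only then fit the model.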